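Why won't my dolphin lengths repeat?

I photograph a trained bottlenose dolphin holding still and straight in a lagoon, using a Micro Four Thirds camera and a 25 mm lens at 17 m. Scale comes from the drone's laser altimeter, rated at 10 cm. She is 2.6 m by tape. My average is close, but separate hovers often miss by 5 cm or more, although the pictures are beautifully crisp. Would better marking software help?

The 17 m height stands out. Tilt and stray readings over water can leave a laser effectively uncertain by 30–40 cm, whatever its rating. At your height that is about 2% of length, which swamps marking error.

Climb to about 45 m if permitted, where the same error matters much less. Correct for tilt if the laser is fixed to the frame, and smooth spurious readings. Expect half to a third of your present scatter and a similar average. That ratio has only modest support, so compare repeated hovers at both heights against her taped length.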